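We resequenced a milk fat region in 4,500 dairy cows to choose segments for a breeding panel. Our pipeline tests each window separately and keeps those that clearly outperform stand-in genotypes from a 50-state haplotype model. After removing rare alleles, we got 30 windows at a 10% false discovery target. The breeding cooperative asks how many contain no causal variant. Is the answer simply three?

First simulate hundreds of traits with known causal variants on your cows' genotypes, run the entire pipeline, and average the false share of selections, scoring empty lists as zero. Say three only if that stays within 10%. Hidden Markov model knockoffs with marginal tests can overshoot even without rare alleles, probably because they understate linkage. Prefer sequential knockoffs, made by regressing each variant on neighbors outside its tight cluster and their existing knockoffs, then adding permuted residuals to the predictions. Check that pairing of generator and score the same way.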